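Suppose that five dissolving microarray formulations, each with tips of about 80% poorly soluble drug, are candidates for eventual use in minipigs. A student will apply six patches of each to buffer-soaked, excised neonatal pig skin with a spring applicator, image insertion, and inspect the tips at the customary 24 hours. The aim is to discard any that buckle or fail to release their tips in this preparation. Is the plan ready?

Uneven thumb pressure is the familiar objection, but the applicator standardises the force.

A subtler matter is the single inspection at a conventional hour. Such a deadline mislabels slow performers as failures whenever it was set under faster conditions than those being judged. That happens when a day's wear is carried into living minipigs, where drug-rich tips can take days to dissolve, possibly for lack of water. Early removal leaves almost no depot, so wear time for dosing has to be settled in the live animal.

This student, however, is judging only performance in wet, excised skin. There, workable tips dissolve or detach within hours, and screening formulations and insertion is the preparation's proper use. Run the plan as written, inspect at 24 hours, and discard those that buckle or keep their tips.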